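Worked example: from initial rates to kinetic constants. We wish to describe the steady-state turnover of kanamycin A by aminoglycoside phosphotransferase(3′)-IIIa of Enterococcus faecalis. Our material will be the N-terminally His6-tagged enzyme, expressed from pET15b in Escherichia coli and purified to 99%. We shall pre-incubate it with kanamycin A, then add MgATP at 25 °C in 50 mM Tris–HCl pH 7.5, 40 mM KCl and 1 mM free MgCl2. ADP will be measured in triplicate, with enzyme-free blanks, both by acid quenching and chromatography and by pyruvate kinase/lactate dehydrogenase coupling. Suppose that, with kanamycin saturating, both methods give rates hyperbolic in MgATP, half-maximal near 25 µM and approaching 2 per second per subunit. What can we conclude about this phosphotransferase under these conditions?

I first want to know whether the ADP rates faithfully report turnover. Acid quenching counts both bound and free ADP and lets product accumulate, whereas the coupled assay sees only released ADP and continually removes it. A burst of bound product, ADP inhibition or sluggish coupling enzymes could therefore distort one measurement. But a distortion large enough to matter should separate the two curves, and here they agree in both midpoint and plateau. Both would count ATP hydrolysis, though this kinase transfers phosphate to water far more slowly than to saturating kanamycin.

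Next I wonder about the His6 tag, since both assays use the same protein and their agreement cannot test it. The pET15b construct adds a short, flexible extension at the N-terminus, while catalysis takes place in the cleft between the kinase lobes. To change the picture materially, it would have to disturb folding or nucleotide handling enough to shift the constants severalfold. Turnover of a couple per second with a Km in the tens of micromolar is ordinary for this enzyme, so I see no reason to suspect that. Thrombin cleavage would allow an exact comparison, but I don't need it to interpret these data.

I conclude that, at 25 °C in this buffer and at the saturating kanamycin concentration used, the enzyme follows Michaelis–Menten kinetics with respect to MgATP. Its Km is about 25 µM, its kcat is about 2 per second per subunit, and kcat/Km is about 8 × 10⁴ M⁻¹ s⁻¹. Taking the subunits as fully active, each completes a cycle roughly every half second at saturation, with no sign of cooperativity. These constants describe the whole cycle, so Km need not equal the dissociation constant for MgATP, and kcat need not be the rate of phosphoryl transfer itself.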